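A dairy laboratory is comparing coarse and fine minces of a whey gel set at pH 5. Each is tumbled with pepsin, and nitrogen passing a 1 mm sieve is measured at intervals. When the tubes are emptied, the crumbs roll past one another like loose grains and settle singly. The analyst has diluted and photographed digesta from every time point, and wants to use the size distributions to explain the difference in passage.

A sieve sorts whatever arrives as one moving body, while a dispersed photograph measures individual fragments. If n fragments of diameter d join without overlapping in the picture, their combined area is nπd²/4. Their equivalent diameter, 2√(area/π), is therefore d√n. Four adhering fragments act as an object roughly twice as wide as one.

This is how sticky mince, such as whey gel set at pH 3, can remain on a mesh after gentle tumbling although its fragments are small enough to pass. Dilution and dispersal return n to one and hide the cause, so such digesta must first be photographed undisturbed in their own fluid.

Here the crumbs already roll freely and settle singly as they leave the tube. Thus n is one before any water is added, and the diluted pictures show the same objects that met the sieve.

The analyst should proceed as planned. Calculate each fragment's equivalent diameter, find the share of total area in fragments above 1 mm, and compare it with nitrogen retention. Expect agreement in trend, since projected area is not protein mass.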